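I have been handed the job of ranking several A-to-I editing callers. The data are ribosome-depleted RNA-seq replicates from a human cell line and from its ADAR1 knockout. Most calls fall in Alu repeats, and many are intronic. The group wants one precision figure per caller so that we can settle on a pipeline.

First I need a definition of a false call. Presence in this knockout won't do, because ADAR2 is still there and can sustain nearly half of clustered Alu editing, mostly in introns. I would be marking down the most sensitive caller for finding real edits.

So I'll ask for an ADAR1/ADAR2 double knockout. I'll define clusters in pooled wild type, then compute E = G/(A+G) over their reference adenosines in each genotype, skipping poorly covered regions. A cluster is real if 1 − E(double)/E(wild type) reaches 0.85, false if it barely changes, and otherwise ambiguous. The single knockout will only tell me about ADAR1 dependence.

Until those cells exist, I can label reproducibly reduced calls ADAR1-dependent. Persistent ones stay unresolved unless variants or misalignment explain them. Each caller gets precision bounds, with unresolved calls counted first as false and then as true.

Reports on how much editing survives are mixed, so I should check our line by calling clusters directly in the knockout and comparing editing-type transitions with C-to-T and G-to-A.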